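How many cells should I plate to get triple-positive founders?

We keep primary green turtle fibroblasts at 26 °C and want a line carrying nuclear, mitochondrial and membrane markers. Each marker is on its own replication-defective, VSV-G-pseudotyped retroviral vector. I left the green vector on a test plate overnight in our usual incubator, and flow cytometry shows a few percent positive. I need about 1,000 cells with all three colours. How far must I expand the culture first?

Before expanding, repeat your test with the infection at 37 °C. These vectors deliver poorly at 26 °C, possibly because their enzymes are adapted to mammals. Sea turtle fibroblasts can tolerate one warm night and then go back to their normal incubator.

This dominates your calculation. With independent infection at efficiency p per vector, you need 1,000/p³ cells at sorting, before losses. If p is 0.05, that is eight million. If warming brings p to roughly a third, it is about 27,000.

Work at biosafety level 2, as follows.

1. Grow cells in six-well plates at 26 °C to about 40% confluence.
2. Give each well 1 mL of filtered supernatant and 1 mL of complete medium, with polybrene at 4–8 µg/mL.
3. Incubate replicate wells at 26, 30 and 37 °C in humidified 5% CO₂ for 16 hours, using one vector batch and dose. At each temperature, include vector-free wells with and without polybrene to distinguish heat injury from reagent toxicity.
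4. Change to 2 mL of fresh medium and put everything back at 26 °C.
5. Measure fluorescence around day three and again on days five to seven, because these cells divide slowly.
6. Pick the condition yielding the most live, fluorescent cells that resume dividing. If 37 °C harms them, shorten the exposure or use 30 °C.
7. Recalculate from your measured p, at the dose each vector will have in the final mixture, and add a margin for sorting losses.

The evidence for warming is thin, so trust the direction more than the figure of a third, and let your pilot set the scale. Once you have founders, confirm all three proteins and compare karyotype and morphology with the parental cells. Maintain the line at 26 °C, since surviving a night at 37 °C does not show that it can live there.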